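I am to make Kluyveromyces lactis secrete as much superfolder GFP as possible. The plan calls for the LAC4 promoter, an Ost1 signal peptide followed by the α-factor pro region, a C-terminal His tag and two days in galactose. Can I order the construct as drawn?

This design stacks two aids as though their benefits add. When both relieve the same blockage, the second may bring only its costs.

In Saccharomyces cerevisiae, the pro region mainly helps this GFP enter the ER after translation. Ost1 sends it in during translation, making that help unnecessary. The hybrid leaves the ER faster, yet wild-type cells secrete less, apparently because Vps10 diverts more to the vacuole, though why it would do so is unknown. If K. lactis does likewise, I would lose product and blame the host.

That is only a suspicion, since the hybrid works well in Pichia and other labs' rankings vary with the protein. So I will order three versions: Ost1 fused directly with its cleavage site preserved, the hybrid, and the complete α-factor leader. I will immunoblot cells and medium from single-copy integrants, check processing by mass, and keep whichever gives the most correctly cleaved GFP.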